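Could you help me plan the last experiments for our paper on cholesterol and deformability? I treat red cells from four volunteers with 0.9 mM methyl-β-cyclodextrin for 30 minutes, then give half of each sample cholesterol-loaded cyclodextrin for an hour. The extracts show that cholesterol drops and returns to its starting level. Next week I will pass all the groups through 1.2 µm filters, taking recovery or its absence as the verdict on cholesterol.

Add live imaging before you trust that verdict. Reloading can replace all the cholesterol while leaving the rim without its cholesterol-enriched domains and filtration still impaired. Your extracts would look perfect.

1. Use fresh blood, since refrigeration removes domains, and keep untreated, depleted and reloaded samples paired by volunteer.
2. Prepare the cholesterol probe mCherry-D4 with 1 mg/mL albumin and clear it at 20,000 g for 10 minutes.
3. Label suspended cells at 0.55 µM for 25 minutes at 20 °C, then wash.
4. Attach them to poly-L-lysine for four minutes, replace the medium, wait four more, and image confocally.
5. Identify central domains in another attached aliquot with 0.75 µM BODIPY-sphingomyelin for 15 minutes.
6. Above all, tally rim and central domains separately, because central ones can return alone. Verify positions on unspread cells.

Require content, domain number and rim share to meet tolerances chosen beforehand from untreated replicates, as no validated cutoff exists. If the rim fails, poor filtration neither excludes cholesterol nor proves nonspecific damage. Evidence here is sparse, and your regimen may do better.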